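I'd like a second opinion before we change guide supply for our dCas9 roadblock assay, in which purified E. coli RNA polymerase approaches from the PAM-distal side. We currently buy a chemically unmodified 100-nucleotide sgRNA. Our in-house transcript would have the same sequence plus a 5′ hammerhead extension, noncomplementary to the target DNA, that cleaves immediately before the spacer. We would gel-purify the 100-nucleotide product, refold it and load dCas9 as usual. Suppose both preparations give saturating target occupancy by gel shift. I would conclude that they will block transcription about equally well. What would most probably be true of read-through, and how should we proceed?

Saturating occupancy shows that dCas9 binds, but does not by itself show how well it withstands a polymerase. From the PAM-distal side, the polymerase meets the end of the R-loop containing the guide's 5′ end, and this is generally the more permeable orientation. Small differences at that end could therefore change read-through without changing the gel shift, so I need to know whether the two guides really differ there.

An ordinary T7 transcript carries a 5′ triphosphate and often extra guanosines. Hammerhead cleavage, however, leaves a 5′ hydroxyl on the downstream product, exactly at the first spacer nucleotide. That is the same end a standard unmodified synthetic guide has. The cyclic phosphate stays on the discarded ribozyme.

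Could the ribozyme do anything else? Its arm pairs with the start of the spacer, so retained fragment could interfere with loading, and uncleaved precursor would carry a bulky extension. Denaturing gel purification should separate both from the 100-nucleotide product. Run-off transcription may add a nucleotide or two at the 3′ end, but that lies beyond the scaffold hairpins, away from the advancing polymerase. Urea and gel contaminants should be removed by normal recovery, while serious misfolding is made unlikely by refolding and saturating binding.

I find no meaningful difference left between the loaded complexes. I expect, with good confidence, that read-through will be about the same for both guides, although it may be appreciable for both in this orientation. I would go ahead with the switch, purifying, refolding and loading as planned.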